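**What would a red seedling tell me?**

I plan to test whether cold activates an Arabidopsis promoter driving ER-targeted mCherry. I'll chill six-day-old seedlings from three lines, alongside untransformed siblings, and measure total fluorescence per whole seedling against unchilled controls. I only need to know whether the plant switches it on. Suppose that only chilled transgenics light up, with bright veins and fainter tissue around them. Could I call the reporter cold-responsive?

**Best answer.** Stress autofluorescence is the obvious objection, but your chilled untransformed siblings cover it.

A bright core with a faint surround does resemble a label spreading from its origin. That misleads whenever the position of the signal is used to identify the producer. ER-targeted mCherry can give rise to free protein that crosses plasmodesmata, so dim neighbours with filled nuclei and cytoplasm may simply be recipients.

That could well happen in your plants, but you are summing over the entire seedling. Moving protein between cells creates no new protein, and every molecule was still made from your construct inside that plant. So yes, you could call the reporter cold-responsive. Subtract the matching untransformed background, compare chilled with unchilled totals in each line, and report the response at the whole-seedling level, as planned.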